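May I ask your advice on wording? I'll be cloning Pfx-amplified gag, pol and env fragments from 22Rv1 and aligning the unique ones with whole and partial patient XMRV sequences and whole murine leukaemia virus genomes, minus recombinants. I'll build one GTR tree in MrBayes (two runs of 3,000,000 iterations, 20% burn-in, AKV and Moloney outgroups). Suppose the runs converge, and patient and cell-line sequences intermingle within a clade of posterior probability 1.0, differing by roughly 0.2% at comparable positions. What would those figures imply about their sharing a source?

They would strongly support a shared source. I do wonder about mixing gag, pol and env fragments, since they share no sites. But the whole genomes overlap all three and anchor each fragment, and MrBayes treats absent positions as missing. That could blur the fine branching, but it would hardly manufacture a fully supported clade. Besides, 0.2% is about two differences per thousand directly compared bases, however the tree is drawn, and independent origins would not plausibly give such near identity with intermingling.

I would write: “Patient-derived and 22Rv1 sequences were interspersed within one clade (posterior probability 1.0) and differed by approximately 0.2%, strongly supporting a recent common source.”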